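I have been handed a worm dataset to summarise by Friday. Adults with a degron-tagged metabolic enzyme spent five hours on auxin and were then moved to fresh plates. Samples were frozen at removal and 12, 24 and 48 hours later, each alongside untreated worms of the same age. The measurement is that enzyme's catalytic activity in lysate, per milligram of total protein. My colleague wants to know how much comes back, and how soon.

Can I use removal as my starting point for recovery? That goes wrong when a downstream function, such as swimming, carries on for hours without the protein and then fails during washout while levels remain low. Here, though, the assay measures the enzyme's own activity. It reports the working enzyme present at freezing, so there is no downstream delay to map.

I will do the usual analysis. I will divide each activity by its age-matched control, plot those fractions with uncertainty against time since removal, and report the extent and pace of the return.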